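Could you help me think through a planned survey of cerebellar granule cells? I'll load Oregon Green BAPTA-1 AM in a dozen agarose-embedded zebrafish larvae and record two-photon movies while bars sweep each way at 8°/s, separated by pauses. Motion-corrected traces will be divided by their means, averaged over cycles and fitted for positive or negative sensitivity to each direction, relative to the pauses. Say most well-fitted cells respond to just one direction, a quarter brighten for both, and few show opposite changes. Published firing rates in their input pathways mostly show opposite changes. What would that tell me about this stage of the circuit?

If this survey were to mislead you despite clean movies and good fits, the likeliest culprit would be the comparison of fluorescence with published firing rates. A cell that fires little during pauses has little calcium signal to lose, so a decrease could go unnoticed and make it look one-directional. But if it is nearly silent, its output really is rectified. For a false result, most cells would need substantial tonic firing whose suppression you couldn't see. OGB-1 has high affinity and reports sustained changes at modest rates reasonably well, while granule cells generally fire sparsely at rest. You may miss some small decreases, but probably not enough to reverse the pattern. A smooth, monotonic indicator response also wouldn't turn a decrease into brightening, so it can't explain the quarter responding to both directions.

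Working back through the analysis, dividing by the mean only rescales each trace, and your fit allows either sign, so neither imposes rectification. The pause baseline matters more, since leftover calcium can distort it. That tail lasts a few seconds, however, and would tend to raise the baseline and favour apparent decreases. With pauses lasting several decay times, it should contribute little. Cell-attached recordings from a few cells would be the direct way to measure any hidden suppression.

I would take your result as evidence that the granule layer recodes its input. Largely push-pull signals become mostly rectified, direction-specific channels, alongside a smaller population signalling motion in either direction. A spike threshold, perhaps reinforced by Golgi inhibition, would explain the first group, and convergence of oppositely tuned, rectified inputs could explain the second. Purkinje cells could then weight each direction independently. Your proportions apply to the labelled, well-fitted cells, and locating the rectification precisely would require recording the mossy fibre terminals under the same stimulus.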